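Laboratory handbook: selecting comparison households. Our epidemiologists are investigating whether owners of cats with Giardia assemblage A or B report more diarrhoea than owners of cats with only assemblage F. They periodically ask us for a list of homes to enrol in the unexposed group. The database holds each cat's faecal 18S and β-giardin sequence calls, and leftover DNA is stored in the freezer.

Each call reflects whichever template that PCR amplified best. Both routine assays often overlook B in mixed infections, so matching F calls can put exposed homes among the controls.

1. Add glutamate dehydrogenase PCR for every cat, because it can uncover hidden B. Verify the panel on known mixtures, since primers differ.
2. Class any reliable A or B as exposed, because other loci cannot cancel a detection.
3. List a home as unexposed only after assays capable of revealing both have worked and found neither.
4. Hold the remainder as undetermined, because failed or omitted reactions exclude nothing.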